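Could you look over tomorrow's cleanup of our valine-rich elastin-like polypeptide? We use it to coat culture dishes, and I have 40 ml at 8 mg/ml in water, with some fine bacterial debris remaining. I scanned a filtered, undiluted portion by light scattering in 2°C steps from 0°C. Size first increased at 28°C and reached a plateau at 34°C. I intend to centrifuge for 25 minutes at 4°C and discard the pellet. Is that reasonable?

Yes, go ahead with the 25 minutes. Spin length becomes a yield concern when a polypeptide is already beginning to aggregate in the cold. In that case, extra minutes send more product down with the debris, and you would use the briefest run that cleans the sample. Your first size increase comes at 28°C at working concentration, which puts the spin 24 degrees below the onset. The polypeptide should remain dissolved throughout.

1. Chill the sample and rotor to 4°C, and centrifuge at your normal speed for the planned time, which helps pack the fine debris.
2. Draw off the supernatant without disturbing the pellet, and discard the pellet.
3. Warm the supernatant past the end of its transition. About 40°C suits your scan.
4. Centrifuge at that temperature, and this time keep the pellet.
5. Redissolve it in cold water and check its purity on a gel before coating dishes.

You have no reason to spend material optimizing the cold spin time for this batch.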